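A treatment just strong enough for an easy case can make a harder case look impossible. I met this twice in today's reading.

Malaria researchers use a drug that lets detergent release the parasite's cytosol while organelles stay behind. A dose that frees the usual marker protein can leave other cytosolic proteins in the pellet, where they look organellar. Why proteins escape differently is unknown.

The enzyme UltraID tags neighbouring proteins with biotin. The brief, low dose used in cell lines can give a blank in primary T cells, possibly because their own enzymes compete for biotin. More biotin for longer does give labelling.

Now for my own job.

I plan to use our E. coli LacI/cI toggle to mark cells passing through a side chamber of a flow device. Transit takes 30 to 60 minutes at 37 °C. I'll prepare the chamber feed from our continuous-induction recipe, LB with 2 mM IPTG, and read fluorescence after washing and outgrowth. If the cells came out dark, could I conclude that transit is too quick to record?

I too would be borrowing a dose from an undemanding use, and a response below threshold looks like no capacity at all. Continuous induction is my easily freed marker or cell line, and transit is my stubborn protein or T cell, though only the pattern is shared. Darkness would show failure at 2 mM, and I might discard a usable recorder.

The shortest recordable pulse depends on concentration, and fivefold more IPTG can bring it from hours to about half an hour. I'll first try 2, 5, 10 and 20 mM for 15, 30 and 60 minutes, with a long positive control. I'll check growth, wash twice and count switched cells after several doublings, requiring a pulsed construct without the feedback repressor to end up dark.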